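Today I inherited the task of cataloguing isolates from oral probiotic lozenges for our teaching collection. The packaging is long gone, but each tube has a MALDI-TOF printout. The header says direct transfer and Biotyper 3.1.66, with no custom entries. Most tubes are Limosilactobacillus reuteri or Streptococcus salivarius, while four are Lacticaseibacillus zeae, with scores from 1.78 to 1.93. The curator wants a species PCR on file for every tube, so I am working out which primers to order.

What stands out is L. zeae scoring below 2.0 from a probiotic. On direct smears with that library, this usually signals L. rhamnosus, so those are the primers I'll order first. Starting with L. zeae or its neighbor L. casei would probably waste an order. L. rhamnosus is well represented in the database, yet still misses its own entries.

The assay must amplify an L. rhamnosus control and leave L. zeae, L. casei and L. paracasei blank. This is a lead with modest evidence behind it, so the catalogue names wait for a second, independent test.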